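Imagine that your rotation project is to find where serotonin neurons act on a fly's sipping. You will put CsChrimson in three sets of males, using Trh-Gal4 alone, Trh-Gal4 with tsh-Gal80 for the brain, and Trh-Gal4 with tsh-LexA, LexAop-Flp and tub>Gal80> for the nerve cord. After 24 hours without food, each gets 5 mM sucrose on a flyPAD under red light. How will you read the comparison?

The usual reasoning says that the first two lines shorten sips and the third lengthens them, so the cord must do the lengthening. But that third line still labels a few brain neurons, in the lateral subesophageal and posterior lateral protocerebral groups. The subesophageal ones even lie about where sugar-responsive cells do. A handful of neurons could push against the rest of the brain population, so the reversal gives you no location. Until you test the groups individually, write that the cord cells and both brain groups, activated together, lengthen sips.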